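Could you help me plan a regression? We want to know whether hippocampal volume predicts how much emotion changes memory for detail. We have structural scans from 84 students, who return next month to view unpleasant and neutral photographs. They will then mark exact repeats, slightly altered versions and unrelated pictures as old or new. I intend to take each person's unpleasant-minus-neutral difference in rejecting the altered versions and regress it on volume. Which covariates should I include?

Include head size, age and sex, but change the outcome first. Students can reject an altered photograph because they notice the alteration or because the original never comes to mind. Your score rewards both.

Offer "old," "similar" and "new." For each student and category, calculate P(similar | altered) − P(similar | unrelated), then regress the unpleasant-minus-neutral difference on volume. Report P(new | altered) − P(new | repeat) separately, without calling it success. These indices can order emotional and neutral pictures oppositely, so the difference you hope to explain could change sign.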